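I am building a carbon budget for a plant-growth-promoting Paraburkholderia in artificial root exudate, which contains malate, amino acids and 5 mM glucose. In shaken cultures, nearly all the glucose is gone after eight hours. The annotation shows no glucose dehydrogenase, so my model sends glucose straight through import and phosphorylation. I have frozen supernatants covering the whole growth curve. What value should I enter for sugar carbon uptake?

The usual calculation multiplies glucose loss by six, but that counts any gluconate left in the medium as consumed. Burkholderia and its relatives may convert most of their glucose this way and use it only later, and a missing annotation does not exclude it.

Measure glucose, gluconate and any 2-ketogluconate in your starting medium and supernatants, especially around hour eight. Sum them in mM as S, and enter 6 × [S(0) − S(t)] mmol/L. Without those measurements, 30 mmol/L is merely an upper bound, and true uptake could be near zero.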